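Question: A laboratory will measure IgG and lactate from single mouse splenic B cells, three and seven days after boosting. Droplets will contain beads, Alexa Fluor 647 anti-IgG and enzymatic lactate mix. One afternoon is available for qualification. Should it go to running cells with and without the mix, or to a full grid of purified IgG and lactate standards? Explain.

Model answer: The options differ in whether the living sample is present when the assays meet. Interference that needs both cellular activity and an added reagent is invisible in any test omitting either.

In this system, a variable subset of B cells destroys the dye's fluorescence when the mix is present, probably oxidatively. The grid could therefore pass, while differences in fading between days were later mistaken for differences in secretion.

The laboratory should run the cells, including the most activated ones. It should image every ten minutes and score whole-droplet percentage loss before calculating secretion, because bead ratios can conceal fading. Losses above the median plus three standard deviations of occupied, kit-free droplets mean unmeasurable IgG. Excluding these cells favours low lactate producers, so each day needs its flagged fraction reported, and kit-free IgG figures if that fraction is large.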